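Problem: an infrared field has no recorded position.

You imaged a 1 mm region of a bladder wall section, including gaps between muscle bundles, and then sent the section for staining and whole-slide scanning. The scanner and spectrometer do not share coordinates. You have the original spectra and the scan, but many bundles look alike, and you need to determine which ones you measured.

These images arise from different contrasts, molecular absorption and dye uptake, so their tissue clusters correspond only loosely. Empty space, however, is empty in both. Mutual information (MI) ignores that fact even when background is labeled separately, and can score muscle over glass above the correct alignment.

**Remedy.** Assign label 0 to pixels with low integrated absorbance in the uncorrected spectra, and to scan pixels that are nearly white once the glass's optical density is subtracted. At equal pixel size, split the rest by k-means into eight spectral and ten stain clusters.

Search for the peak of restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), beginning at α = 0.25. Include label 0 in MI and keep the logarithm base consistent. Here m is the proportion of pairs with exactly one zero, and b is the proportion with two. Without any double zeros, omit the final term.

**Verification.** Look for matching bundles, low m, and stability as α and cluster counts change. If you cannot identify spectral background, the penalty merely discourages landing on glass, so examine the gaps especially carefully.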